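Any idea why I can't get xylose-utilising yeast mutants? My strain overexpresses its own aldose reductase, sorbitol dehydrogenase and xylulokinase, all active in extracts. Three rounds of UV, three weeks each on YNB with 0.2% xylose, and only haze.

My best bet is that 0.2% xylose is too little. Assuming this is Saccharomyces, xylose enters through hexose transporters with Km values around 100 mM or higher, and you're offering 13 mM. Your reductase also has poor affinity for it, so even an improved mutant might make only haze. Go to 2%, with a second set at 5%, and filter-sterilise the sugar.

If that isn't enough, I'd consider these, in order:

1. One mutation may not give a colony. Liquid enrichment lets small gains accumulate. Start three or four flasks at OD 0.2 to 0.5 in YNB with 2% xylose and any required supplements, buffered near pH 5.5, at 30°C. Add 0.1% glucose to the first passage only, dilute whenever the OD has risen five- to tenfold, and allow one to three months.

2. The cofactors may be out of balance. The reductase uses NADPH while the dehydrogenase makes NADH, so xylitol accumulates even when both assay well. Use baffled flasks, a tenth full, shaken hard. Very high xylulokinase can also drain ATP, so try a weaker promoter if xylose inhibits growth on ethanol.

3. Mutants may be lost before they can grow. Use a haploid, aim for 20 to 50% survival, and recover overnight in YPD in the dark. Then wash twice and spread about ten million cells per plate.

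To tell these apart, incubate washed cells at OD 5 in 0, 0.2 and 2% xylose for three days, following OD and measuring xylose and xylitol by HPLC. Growth only at 2% implicates concentration, heavy xylitol excretion points to cofactors or the dehydrogenase, and little consumption at either level suggests uptake. Also wash the haze off any plates you still have and use it to seed a flask, since it may contain partly improved mutants.

If two months brings nothing and foreign genes are acceptable, switch to Scheffersomyces stipitis XYL1 and XYL2, keeping your xylulokinase.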